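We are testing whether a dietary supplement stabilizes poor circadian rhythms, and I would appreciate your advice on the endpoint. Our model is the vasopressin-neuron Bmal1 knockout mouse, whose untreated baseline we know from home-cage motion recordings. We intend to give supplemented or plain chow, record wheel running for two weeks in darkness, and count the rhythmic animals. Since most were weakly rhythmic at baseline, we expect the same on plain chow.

Extend the recording to four weeks and judge the supplement on the last ten days, against plain-chow mutants measured identically. Your motion baseline is a poor forecast for wheels. Although this line generally keeps some home-cage rhythm, expect most untreated animals to lose rhythmic running after around 10–20 days. At two weeks both diets could pass, hiding a real benefit. Later, a comparison with the old baseline could make an inert supplement look harmful.

Apply chi-square periodograms separately to each animal's opening and closing ten days, and present the share that is rhythmic by diet and interval. Date any collapse from actograms. Include normal littermates to show that ten days suffices, and inspect total revolutions in case the supplement suppresses running.

Keep the motion sensors on, since a benefit limited to running may concern only that output. Ideally, give both diets to wheel-free groups as well, to distinguish wheel access from prolonged darkness.

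Not every laboratory sees this decline, so confirm it in a few untreated mutants before fixing your sample size.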